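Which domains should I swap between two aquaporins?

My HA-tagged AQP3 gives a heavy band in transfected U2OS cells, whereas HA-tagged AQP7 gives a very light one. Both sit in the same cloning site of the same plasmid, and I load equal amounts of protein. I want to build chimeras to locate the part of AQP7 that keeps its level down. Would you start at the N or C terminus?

I would hold off on chimeras. Your plasmid may penalize AQP7 much more than AQP3, even with identical cloning, and the difference could disappear elsewhere. Put both reading frames into a vector whose 5′ untranslated region differs, carrying over the same tags and Kozak sequences. Blot old and new constructs together, avoid saturation, correct for loading, and work out AQP7/AQP3 for each vector. If that ratio reproducibly moves toward one, AQP7 is not inherently a weak expresser. If it stays small, looking for a cause within AQP7 is better justified.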